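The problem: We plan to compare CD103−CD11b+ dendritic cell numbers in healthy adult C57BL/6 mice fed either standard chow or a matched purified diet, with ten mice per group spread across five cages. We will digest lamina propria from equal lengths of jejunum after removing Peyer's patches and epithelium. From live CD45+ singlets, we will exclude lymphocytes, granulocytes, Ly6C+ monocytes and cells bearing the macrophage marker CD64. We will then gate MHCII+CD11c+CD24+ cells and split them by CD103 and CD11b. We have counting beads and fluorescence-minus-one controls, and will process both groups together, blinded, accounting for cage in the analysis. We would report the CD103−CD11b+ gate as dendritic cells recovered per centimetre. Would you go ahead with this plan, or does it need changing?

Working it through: The main question is whether that gate really contains dendritic cells, because CD103−CD11b+ is also the phenotype of intestinal macrophages, which express MHCII and often CD11c. They are numerous enough that a small leak could swamp your population. Separating them by CD64 requires macrophages to express it well, dendritic cells to lack it, and the antibody to recognise the strain's allele. From general knowledge of this system, those conditions hold in the healthy C57BL/6 intestine. Inflammation can blur the boundary, but nothing you describe suggests inflammation.

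Monocytes partway to becoming macrophages could still slip through while their CD64 is low. However, you remove Ly6C+ cells and then require CD24, which that lineage largely lacks. Eosinophils carry CD24 and CD11b, and B cells carry CD24 and MHCII, but your exclusions deal with both. The CD24 requirement may omit some dim dendritic cells, although that is part of a stated population definition applied to both groups.

Could the diet distort the denominator? Purified diets often reduce gut size and alter lymphocyte numbers, which would undermine a percentage of CD45+ cells. Bead counts avoid that dependence, and your result per centimetre makes no claim about the whole organ. Digestion never releases every cell, but you are processing the groups together and explicitly reporting cells recovered.

Lymphoid tissue is another possible source of CD103− dendritic cells. You remove Peyer's patches, and although microscopic follicles will remain, they are a normal part of this preparation and are generally more prominent in the ileum than in the jejunum. They would matter for a claim about villus location, which you are not making. Finally, cage mates share food and microbes, so your replication is closer to five per diet than ten, and your analysis already allows for that.

None of these objections survives as a reason to alter the design. I am confident that the gate supports the label you intend to give it, and I would go ahead as planned.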